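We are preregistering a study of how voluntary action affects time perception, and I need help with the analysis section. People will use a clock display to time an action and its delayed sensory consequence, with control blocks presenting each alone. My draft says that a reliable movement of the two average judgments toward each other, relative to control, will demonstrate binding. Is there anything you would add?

Change that criterion, because people who occasionally time the wrong event would also satisfy it. Each average moves by roughly their mistake rate multiplied by the delay.

Register individual fits to untrimmed trials. Specify a null fixed by the control distributions, a mixture drawing from the other event's distribution with free probability p, and causal-inference models that integrate signals judged to be related. Select by AIC, with differences below about 2.5 undecided. Make your perceptual claim conditional on causal inference winning, and promise group results both including and excluding participants whom the mixture fits best.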